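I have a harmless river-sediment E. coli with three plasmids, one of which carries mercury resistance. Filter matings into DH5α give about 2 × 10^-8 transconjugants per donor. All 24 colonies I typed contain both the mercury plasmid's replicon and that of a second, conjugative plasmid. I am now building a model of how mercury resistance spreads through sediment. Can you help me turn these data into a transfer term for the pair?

Hold off on modeling them as a pair. At this frequency you may be selecting rearrangements, and the recipient can determine which ones you recover. Even two recA⁻ laboratory strains can disagree, so more DH5α colonies cannot settle it.

Split each of four donor cultures among counterselectable DH5α, HB101 and a non-K-12 laboratory strain. Type 20–30 colonies per recipient, across matings, for the marker and all three replicons. Tabulate recipients separately, and compare each product with the donor plasmids by long reads.

Next, transform each product into one plasmid-free host and mate it into both a common recipient and its original recipient. A large jump in frequency suggests that your model needs two terms, rare rearrangement followed by efficient conjugation. Estimate the first as your original frequency divided by the conjugative plasmid's own transfer frequency. A single term could underestimate onward spread by orders of magnitude.

Evidence for recipient effects is thin and mixed, so check whether your tables differ, adding a recipient if they do. Do not enter their proportions as natural rates.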